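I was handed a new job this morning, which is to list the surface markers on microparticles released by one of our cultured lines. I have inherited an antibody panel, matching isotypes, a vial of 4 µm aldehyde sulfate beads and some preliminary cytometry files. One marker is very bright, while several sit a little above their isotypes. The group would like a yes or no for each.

I should judge every antibody against its own staining of microparticles from cells that lack its target. Such particles can take up enough antibody to look about twice as bright as the isotype, even with spotless particle-free controls. My modest shifts could be entirely background, and no fixed ratio will settle that.

First I will find negative cells for each marker, preferably several kinds, and check that they really lack it. Their particles and mine will come from serum-free medium through matching spins. Equal amounts will get the same filtered, titrated antibody, with no change of clone, dye or concentration. Platelet particles with anti-CD41 can show that the assay works.

Experience with blocking latex varies between labs, so I will try each antibody on empty beads blocked with glycine and 5% bovine serum albumin. If it still binds, my fallback is to stain first, using about 15 µg of particle protein in 100 µl for 15 minutes. After a one-hour wash at 20,000 × g, I would resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. I don't know whether the pelleting retains aggregates, so antibody alone gets identical handling. Neither order has been shown to be better, and the negative particles stay in regardless.

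For direct runs, I will split events by annexin V status and use 0.05% Triton to tell vesicles from protein complexes. That says nothing about specificity.

My table will show test fluorescence minus negative particle fluorescence. A marker earns a yes when that gap reliably exceeds the variability of the negative preparations. The others get "no specific staining detected", since I could be missing dim vesicles. Borderline or crucial markers go for immunogold electron microscopy. The evidence on this background is narrow, so I will measure it for the whole panel, including the bright marker.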